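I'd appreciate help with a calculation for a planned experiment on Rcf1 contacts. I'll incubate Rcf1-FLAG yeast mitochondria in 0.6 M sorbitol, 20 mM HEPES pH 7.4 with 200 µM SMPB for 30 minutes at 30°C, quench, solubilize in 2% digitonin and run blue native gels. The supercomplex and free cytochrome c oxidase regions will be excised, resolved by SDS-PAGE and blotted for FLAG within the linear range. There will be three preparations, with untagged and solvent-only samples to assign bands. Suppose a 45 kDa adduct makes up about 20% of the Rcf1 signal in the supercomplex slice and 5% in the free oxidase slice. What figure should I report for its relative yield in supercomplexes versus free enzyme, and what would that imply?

Let's start with what each percentage measures. We divide adduct by total Rcf1 signal within the same slice, so differences in how much material each slice contains cancel out. We then compare 0.20 with 0.05, provided the weaker adduct band is clearly above background.

Next we should ask whether SMPB changes what runs in those slices. It could join complexes, cause aggregation or disturb their association. But it links an amine to a nearby thiol over a short distance, and suitably placed cysteines are limited. We are also using a moderate 200 µM in intact membranes and quenching before adding detergent, which favours local links within existing assemblies. To manufacture a fourfold difference, it would have to redistribute much of the Rcf1 or selectively move the adduct between regions. That seems unlikely, and our solvent-only lanes will show whether the native pattern has shifted.

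We should also consider the denominator. If uncrosslinked Rcf1 falls off during solubilization while tethered Rcf1 stays, the adduct fraction rises. Equal losses from both pools would largely preserve the ratio, so we would need several times greater loss from supercomplexes to explain the result. Mild digitonin extraction gives us no particular reason to expect that, although our percentages do describe the Rcf1 recovered in each region.

So we report an approximately fourfold higher relative adduct yield in supercomplexes, 20% versus 5%, calculating the ratio for each preparation. This implies that Rcf1 is more often close to this partner, or better oriented to react with it, in supercomplexes than in free oxidase. It does not mean four times more Rcf1 is bound or that binding is four times tighter, because yield also depends on residue accessibility and geometry. Naming the partner will take evidence beyond the 45 kDa size.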